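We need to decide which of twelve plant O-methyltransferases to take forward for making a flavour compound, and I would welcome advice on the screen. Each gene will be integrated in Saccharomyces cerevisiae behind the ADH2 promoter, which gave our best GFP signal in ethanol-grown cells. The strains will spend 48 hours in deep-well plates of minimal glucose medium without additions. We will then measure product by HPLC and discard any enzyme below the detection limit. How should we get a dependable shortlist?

Validate the promoter in those plates before building twelve strains, and make SSA1 your leading candidate. ADH2 can be over an order of magnitude weaker after glucose exhaustion in minimal medium than in ethanol-grown cells. Good enzymes could therefore fall below detection simply for lack of expression.

Integrate SSA1, HXT7, ADH2 and TEF1 reporters at one site with a common terminator. Grow them in buffered screening medium, tracking glucose and ethanol, and sample early, every four hours or so near depletion, and through to 48 hours. Immediately measure 5,000 to 10,000 cells, divide mean fluorescence by the square root of mean forward scatter times mean side scatter, and express the result as a percentage above a parallel GFP-free control.

Take two promoters with little early activity and strong late output, and compare growth and titre using an enzyme you know works. Do not skip this, as SSA1 is stress-responsive and its support is limited to reporter data. Then screen all twelve behind the winner in replicate, and confirm that protein is present before rejecting any enzyme.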